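**When fractions don't add up**

A flat-mounted retina with more cells per square millimetre seems to be the healthier one. It may simply have lost more of its sparsely populated rim during dissection. Trimming raises the average density while lowering the total count, even if every remaining cell is counted correctly.

Any preparation that removes a particular part of a specimen leaves a remainder that can misrepresent the whole.

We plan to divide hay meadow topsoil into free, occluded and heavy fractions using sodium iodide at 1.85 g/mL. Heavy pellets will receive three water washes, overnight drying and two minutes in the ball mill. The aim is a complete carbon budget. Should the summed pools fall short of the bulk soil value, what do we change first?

Here the trimming is done by water. The pellet corresponds to the mounted retina, and its most easily mobilised organic matter to the rim. The mineral-associated pool will read low, exaggerating the light fractions' share, however good the analyser is.

Retinas can be compared over a region preserved in all of them, but a pellet has no such map, so prevent the loss. Washing a sodium-saturated heavy fraction three times removes around a tenth of total soil carbon. Repeat the separation as follows.

1. Analyse the iodide powder and confirm that it is free of carbon and nitrogen.
2. After the last spin, aspirate as much liquid as possible. Do not wash.
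3. Move the pellet to a tared dish, keeping any transfer water, and dry to constant mass at about 50 °C.
4. Weigh it with the salt, grind it all, and store it in a desiccator.
5. Calculate the pool as measured carbon concentration × salt-inclusive mass ÷ starting dry soil mass.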